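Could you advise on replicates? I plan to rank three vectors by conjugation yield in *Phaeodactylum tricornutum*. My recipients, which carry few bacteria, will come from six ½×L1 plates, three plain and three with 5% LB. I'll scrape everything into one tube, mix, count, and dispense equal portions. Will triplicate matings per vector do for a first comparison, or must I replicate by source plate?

Cells with different pasts always make me pause, because earlier feeding can show through a standard assay. *Haemophilus* bacteria from a low-heme starter can later give erratic RNA, probably because their reserves run out. In your diatom, growth with 5% LB roughly doubles both harvest and exconjugants per cell, even with a few bacteria about. A vector given only those cells would look unfairly good.

That bias requires the vectors to receive cells with different histories, and your single mixed tube gives each the same blend. Source plate therefore cannot be a factor in your analysis. Run the triplicates as planned and compare the counts directly, with no correction for growth medium.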